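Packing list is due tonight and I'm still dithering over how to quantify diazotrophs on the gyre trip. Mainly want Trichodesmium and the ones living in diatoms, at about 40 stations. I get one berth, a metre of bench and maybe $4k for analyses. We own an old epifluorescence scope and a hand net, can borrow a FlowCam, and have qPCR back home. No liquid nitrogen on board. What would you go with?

I'd go with epifluorescence counts on board. Both targets are recognisable, you see which host carries each symbiont, and you need no liquid nitrogen.

1. Sample the surface and one or two more depths in the upper 50 m. Gravity filter whole Niskins (about 10 L) through 47 mm, 10 µm polycarbonate membranes, recording volumes. Drain completely, since Trichodesmium floats.
2. Count within a day, scanning the whole filter at 100× and confirming at 400×. Under blue excitation, Trichodesmium and usually Richelia glow yellow-orange against red chloroplasts. Green excitation helps find faint ones.
3. Record colonies, free trichomes, hosts and symbionts per host, allowing 30 to 60 minutes per filter. If you fall behind, fix in 1 to 2% formaldehyde, mount and freeze dark at −20 °C.
4. Filter another 2 to 4 L per station and freeze it in RNAlater. Spend the remaining money on nifH qPCR for Trichodesmium, het-1, het-2 and het-3, remembering that gene copies aren't cell counts.

Take the net for identifications, spotting sparse colonies and checking Hemiaulus hauckii that look empty. In North Pacific summer blooms at least, their Richelia can fluoresce red and be invisible on filters. Gently crush live cells on glass and look for trichomes of either colour with a terminal heterocyst, then multiply symbionts per host by your filter host counts.

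Leave the FlowCam, which processes too little water and easily misses internal symbionts. Make qPCR the main method only if you can't spare two or three hours per station.

Test the scope on something containing phycoerythrin before it's crated, check that it passes red, and pack a spare lamp, slides, coverslips and about 200 membranes.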